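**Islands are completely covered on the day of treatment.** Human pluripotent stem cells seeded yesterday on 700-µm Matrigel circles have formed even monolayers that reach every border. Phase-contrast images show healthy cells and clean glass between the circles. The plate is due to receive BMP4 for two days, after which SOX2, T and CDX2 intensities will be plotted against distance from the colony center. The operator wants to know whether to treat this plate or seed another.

Add the BMP4 as scheduled. Even, confluent discs are the normal starting point for this assay.

Full coverage is a problem when the aim is to grow a central protrusion under caudal neural induction with SB431542 and CHIR99021. In that protocol, filled islands mostly become domes despite showing a SOX2 center and T edge, so treatment should begin when they are at least about half covered and still have bare matrix. This plate is receiving BMP4, and its readout is the radial arrangement of fates in a flat colony. No protrusion is required, and the timing rule for protrusions gives no reason to reseed.

Treat at your established concentration, fix after two days, and stain for the three markers with a nuclear counterstain. Exclude torn or merged colonies by your usual criteria. Measure each marker in concentric rings, normalize to the nuclear signal, and average the profiles across colonies of the same diameter. Interpret those profiles as fate patterning in the ordinary way.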